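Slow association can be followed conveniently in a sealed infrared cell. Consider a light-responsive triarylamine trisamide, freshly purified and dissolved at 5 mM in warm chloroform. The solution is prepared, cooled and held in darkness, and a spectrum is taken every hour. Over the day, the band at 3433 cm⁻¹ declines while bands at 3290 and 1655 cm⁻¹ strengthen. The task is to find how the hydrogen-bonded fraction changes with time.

Count the lost free N–H absorbance as hydrogen bonding in the usual way. Evaluate α = 1 − A/(cℓε) each hour, using the integrated free band A, total concentration c, path length ℓ and integrated monomer absorptivity ε.

This quantity becomes merely an upper bound after photo-oxidation, when a few radical cations can alter many neighbours' spectra and give bands near 3200 and 1566 cm⁻¹. This solution has stayed dark, so that cause is absent, and its growing bands are those of ordinary stacks. Plot α against time as a direct estimate.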